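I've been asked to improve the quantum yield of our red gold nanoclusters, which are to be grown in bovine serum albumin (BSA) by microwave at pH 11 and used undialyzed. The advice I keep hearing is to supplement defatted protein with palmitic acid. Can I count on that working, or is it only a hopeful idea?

I can rely on it for this preparation with Sigma-Aldrich BSA, where six equivalents raise the yield by roughly a quarter. The mechanism is open, but the benefit doesn't depend on settling it. Other suppliers' protein is untested, so I'll order from that one.

Grabbing any bottle won't do, since non-defatted ≥96% falls about 30% short of non-defatted ≥98%, my choice for unsupplemented work. As I want the maximum, I'll take defatted ≥98% and, immediately after synthesis, add 62 µL of palmitic acid (15 mg/mL in ethanol) per 40 mg protein.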